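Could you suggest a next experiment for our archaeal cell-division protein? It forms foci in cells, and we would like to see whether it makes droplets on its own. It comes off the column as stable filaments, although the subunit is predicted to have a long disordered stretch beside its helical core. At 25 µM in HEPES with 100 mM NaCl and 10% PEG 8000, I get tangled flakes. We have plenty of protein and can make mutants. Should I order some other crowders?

Take the filaments apart with urea before they meet PEG and salt, and keep urea in the finished sample. Polymerization may be tying up the disordered stretch, in which case another crowder would probably just clump the filaments again.

1. Run a urea series, measuring particle size by light scattering and secondary structure by circular dichroism. Pick the lowest concentration that removes the filaments while leaving the core folded, since excess urea suppresses droplets. Some helix loss is expected on disassembly. If the core unfolds first, this route will not work.

2. Supposing that you settle on 3 M, premix 50 µM protein with 4 M urea in 20 mM HEPES at pH 7.6. Check that the core tolerates this premix too.

3. Give the crowder solution a urea concentration of (target − f × premix concentration)/(1 − f), where f is the premix's share of the volume. For equal volumes, use 2 M urea, 200 mM NaCl and 20% PEG in the same buffer. Mixing restores your original conditions with 3 M urea present.

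4. Alongside it, prepare protein in plain buffer, in urea only, and in PEG with salt only.

5. Measure turbidity at 350 nm after five minutes at room temperature, and inspect by differential interference contrast at fifteen. Trust the images, because flakes scatter light too.

6. Make a mutant that cannot polymerize and test it without urea. Droplets there would point to disassembly, rather than denaturation, as the cause. If filament formation itself drives condensation, neither treatment will help.

7. Vary protein and salt, ideally with that mutant, as urea probably shrinks the droplet-forming range. Assess fluidity by fusion or photobleaching recovery.

These amounts derive from a single protein, so let your titration overrule them. Even convincing droplets will leave open whether your cellular foci are condensates.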